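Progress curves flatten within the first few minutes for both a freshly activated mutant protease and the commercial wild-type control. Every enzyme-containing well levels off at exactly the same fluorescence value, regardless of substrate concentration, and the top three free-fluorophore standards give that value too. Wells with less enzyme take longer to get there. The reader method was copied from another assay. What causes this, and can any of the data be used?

The detector is saturating, almost certainly because the copied gain is too high. Substrate depletion would give plateaus that varied with substrate concentration.

Readings at the ceiling are unrecoverable, but earlier points are usable if they fall within the linear range of your unsaturated standards. Fit initial rates wherever you have about five such points in a straight line, most likely in the low-enzyme wells.

For the rerun:

1. Set a fixed gain that puts your highest relevant standard at about 80% of full scale.
2. Repeat the standards at that gain, since the old calibration won't transfer.
3. Read every 15 to 30 seconds, diluting the enzyme if needed to stay below 10% substrate conversion.

The old plate's standards are handy for setting the gain before you activate more enzyme.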